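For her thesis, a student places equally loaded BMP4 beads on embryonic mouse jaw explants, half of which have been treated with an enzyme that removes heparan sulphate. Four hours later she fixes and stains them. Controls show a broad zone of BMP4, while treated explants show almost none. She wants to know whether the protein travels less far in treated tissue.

1. Why can't she conclude that yet?

Treated tissue may have depleted its beads. Protein could have spread widely early on, then faded as the supply fell.

2. How can she find out?

She should fix both groups at one, two and four hours, measuring unsaturated, background-subtracted signal just inside each bead's edge separately from the tissue.

3. What if treated beads are dimmer at four hours?

She should report this and compare gradients earlier, when beads match. Dividing by final bead signal is unreliable because gradients also reflect previous release.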